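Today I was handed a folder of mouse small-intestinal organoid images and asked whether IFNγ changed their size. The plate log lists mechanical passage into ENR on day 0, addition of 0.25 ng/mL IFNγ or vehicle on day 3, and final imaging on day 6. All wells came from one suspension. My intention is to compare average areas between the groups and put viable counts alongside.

Each organoid in these pictures began as a torn fragment that had to establish before enlarging. IFNγ arriving within minutes of that injury can prevent establishment and masquerade as poor growth, whereas at this dose a 90-minute recovery avoids the problem. Here treatment began on day 3, so recovery was long complete. Exposure lasted three days, short of the five that can deplete stem cells.

I'll go ahead as intended, averaging area within each well, dividing the treated mean by the vehicle mean, and reporting counts separately as a measure of survival.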